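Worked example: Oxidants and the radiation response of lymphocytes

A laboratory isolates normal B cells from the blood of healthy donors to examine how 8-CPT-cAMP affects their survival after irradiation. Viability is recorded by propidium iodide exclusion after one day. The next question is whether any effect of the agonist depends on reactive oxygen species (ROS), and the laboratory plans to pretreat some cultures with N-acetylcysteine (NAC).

The suitability of NAC depends on the cell type as well as the agonist. In B-cell precursor leukemia, NAC and 8-CPT-cAMP jointly cause apoptosis that can be misread as evidence of ROS dependence, and ascorbate is used instead. Normal blood B cells do not show this interaction. The laboratory can therefore keep NAC and proceed as planned.

Divide each donor's cells among vehicle, NAC, agonist and combined treatment, each with and without irradiation. Add NAC an hour ahead of the agonist, and irradiate after a further 45 minutes. Measure ROS at two hours and viability at 24 hours. The unirradiated cultures, including the combination, supply the ordinary toxicity controls and account for spontaneous death.

Radiation-specific killing equals 1 − (irradiated viability / matched unirradiated viability). Determine whether the agonist reduces this quantity, and then whether NAC diminishes that reduction. A decline in both ROS and protection supports a role for ROS, to be confirmed with a second compatible scavenger. Undiminished protection with lowered ROS weighs against such a role.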